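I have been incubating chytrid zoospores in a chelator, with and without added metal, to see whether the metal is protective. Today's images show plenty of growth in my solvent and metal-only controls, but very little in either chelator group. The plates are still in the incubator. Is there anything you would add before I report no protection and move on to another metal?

Yes, give it about four more days. Your two groups would look alike even if one were dead and the other alive but unable to grow.

Save today's images as the end-of-exposure measurement. Now swap every well into medium with no chelator or added metal, recovering unattached spores by gentle centrifugation. After the wait, measure area the same way. If the spores that had metal outgrow their equally washed chelator-only partners, report that it preserved their ability to recover. That outcome is not guaranteed, but today's images cannot rule it out.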